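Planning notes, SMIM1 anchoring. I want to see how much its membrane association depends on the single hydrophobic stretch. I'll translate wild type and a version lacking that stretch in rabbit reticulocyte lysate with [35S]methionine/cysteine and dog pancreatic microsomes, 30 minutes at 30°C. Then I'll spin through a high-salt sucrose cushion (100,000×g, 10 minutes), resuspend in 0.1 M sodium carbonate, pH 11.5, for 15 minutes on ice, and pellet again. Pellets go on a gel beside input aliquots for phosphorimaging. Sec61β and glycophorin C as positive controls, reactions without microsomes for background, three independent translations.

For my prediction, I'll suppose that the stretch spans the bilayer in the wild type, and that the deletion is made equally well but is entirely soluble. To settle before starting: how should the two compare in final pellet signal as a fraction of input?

SMIM1 is a 78-residue tail-anchored protein, so it inserts after leaving the ribosome, and insertion could be limited by time or capacity. Each chain takes roughly a minute or less to make, while targeting takes minutes to tens of minutes. Product is usually in the nanomolar range, broadly at or below the level of the targeting factors, which recycle. Late chains may miss the 30-minute window, lowering wild-type recovery, but insertion would have to fail almost completely to erase the contrast. Sec61β checks this for a similar substrate.

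The short spin could also lose membranes or retain soluble protein. In a small tube with a clearing factor of roughly 50, microsomes of around 1,000 S pellet in about three minutes, whereas a soluble protein of about 1 S needs some 50 hours. The cushion slows both, and carbonate-stripped membranes sediment more slowly, so some loss is plausible, but the separation remains wide. Even 5% liquid carryover at each spin leaves only 0.25% of the soluble material. The 0.1 M carbonate overwhelms the little buffer left in the pellet and strips peripheral proteins while leaving a typical membrane-spanning helix in place.

Deleting the stretch may remove labelled methionines or cysteines and dim the band, but dividing each pellet by its own input cancels that. Just keep input aliquots small enough that globin, at roughly 100 μg per μl of lysate, doesn't distort this region of the gel, and scale for the fraction loaded.

On your assumptions, the wild type should give a much higher pellet fraction. As a rough estimate, expect tens of percent of input, broadly like Sec61β, against a few percent at most for the deletion, indistinguishable from its no-microsome control. After background subtraction, the deletion should be near zero.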